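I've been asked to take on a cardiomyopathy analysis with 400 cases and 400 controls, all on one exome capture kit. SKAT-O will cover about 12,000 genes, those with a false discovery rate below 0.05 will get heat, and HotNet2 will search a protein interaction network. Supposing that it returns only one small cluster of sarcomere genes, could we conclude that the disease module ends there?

The boundary I'd be interpreting is partly drawn in advance, by a rule about who gets in. If selection demands a quality that some true cases lack, what remains looks tidier and narrower than reality. I remember this from rotary motor assays, where keeping only beads with clear circular tracks discards many real rotors, yet the kinetics still fit nicely.

A neat sarcomere cluster could reassure me just as falsely. Even with 800 subjects, I should expect many of the causal genes to miss significance. They would start cold, and diffusion is too weak to bring them in. I could say that the cluster's members are connected, but nothing about where the module stops.

HotNet2 chooses among the genes I offer, so I need to offer some nonsignificant ones. I'll take network genes with q < 0.5 or, if that gives fewer than 20, simply the best 20, with heat −log p and zero elsewhere. The support is from simulations, which also argue against 50 or 100 genes, since precision can then fall below half. I'll report all four edge thresholds and inspect each added gene's own evidence before calling it a member.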